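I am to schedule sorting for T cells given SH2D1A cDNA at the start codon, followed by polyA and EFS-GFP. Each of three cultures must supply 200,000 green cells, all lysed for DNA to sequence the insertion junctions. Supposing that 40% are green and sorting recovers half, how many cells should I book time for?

I would be counting by a marker, and markers flatter whenever the goal requires more than they do. Stored algae can keep a healthy fluorescence ratio with no measurable photosynthetic electron flow. Similarly, this layout can give plenty of green cells and essentially no SAP protein, possibly because EFS suppresses the native promoter. An expression experiment would call for cDNA-P2A-GFP without EFS.

But that error matters only if I need the protein. These cells supply DNA, and a junction reads the same whether or not the cDNA is expressed. I will keep the donor and the GFP gate. Dividing 200,000 by 0.4 and by 0.5 gives one million cells per culture, so I will book for three million.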